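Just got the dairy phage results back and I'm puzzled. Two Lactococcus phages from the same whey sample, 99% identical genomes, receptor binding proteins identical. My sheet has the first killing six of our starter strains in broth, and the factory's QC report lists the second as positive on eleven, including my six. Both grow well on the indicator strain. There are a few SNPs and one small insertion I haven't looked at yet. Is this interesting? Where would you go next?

It could be, but I wouldn't yet believe that the host ranges differ. Your six are broth kills, while the factory's eleven are "positive" by a method that may be a spot test or an acidification test in milk. Spots of concentrated phage can clear strains that it cannot multiply on, so one phage could easily give both results. Ask QC for their method, dose and cutoff, whether they used purified phage or whey, and whether you both tested the same strains.

Then run both phages side by side on all eleven. Plaque purify them, grow them on the same indicator strain, since restriction and modification make the last host matter, and match the titres. Spot tenfold dilutions on M17 overlays with the appropriate sugar and 10 mM calcium chloride at 30 °C, in triplicate, and calculate efficiency of plating from individual plaques. Also run your broth assay with both at multiplicities of about 0.01 and 1. Use starters fresh from frozen stocks, because lactococci readily lose the plasmids that carry many of their defences.

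If the phages behave alike, the gap came from the testing, though an acidification test in milk is still worthwhile for judging the risk to the factory.

If the second really plaques on the extra five, you have a nice system with few candidate mutations. Measure adsorption on one or two of those strains. Equal adsorption, which I'd expect with identical receptor binding proteins, suggests escape from restriction, abortive infection or another defence. Unequal adsorption points to other tail or baseplate proteins. You can then plate the first phage heavily on a resistant strain and sequence any escapers that keep their new range after passage on the indicator, looking for changes in genes where your pair differs.

Meanwhile, spend an hour annotating the insertion and SNPs, and check the alignment, since 99% identity would normally mean a few hundred differences rather than a few.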